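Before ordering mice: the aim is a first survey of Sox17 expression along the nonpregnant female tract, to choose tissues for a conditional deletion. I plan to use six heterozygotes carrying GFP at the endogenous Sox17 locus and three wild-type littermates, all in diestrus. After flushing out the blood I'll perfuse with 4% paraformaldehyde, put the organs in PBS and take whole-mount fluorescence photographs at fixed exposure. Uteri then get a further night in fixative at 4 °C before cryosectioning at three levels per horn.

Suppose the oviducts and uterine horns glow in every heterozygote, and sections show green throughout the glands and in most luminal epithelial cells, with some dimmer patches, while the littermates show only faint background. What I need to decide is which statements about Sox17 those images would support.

My first question is how closely the green follows Sox17. GFP reports transcription and can outlast the native protein, so a cell could remain green after Sox17 has declined. But this reporter sits at the endogenous locus, under its normal regulatory elements, which makes wholesale expression in the wrong tissue unlikely. To mislead the choice of tissue, it would have to mislabel an entire epithelial compartment in all six animals. Persistence might blur timing or differences between neighbouring cells, but I wouldn't expect an error that large.

I also wonder about autofluorescence and fixation. The uterus has some background, and paraformaldehyde can add to it while dimming GFP. However, identically treated littermates are faint at the same exposure, so background cannot explain the glow. Uneven fixation or sectioning could contribute to the dimmer patches, so I wouldn't call those cells Sox17-negative.

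I would therefore say that, in diestrus, the Sox17 locus is active in the oviducts and uterine horns, and that uterine expression is prominent throughout the glands and in most luminal epithelium, with variable reporter intensity. The images wouldn't establish protein levels, function, expression at other stages, or which oviduct cells are positive, since only uteri are sectioned. That is enough to go ahead with the survey and, given this result, choose a deletion covering both luminal and glandular uterine epithelium, while noting whether the driver also acts in the oviduct. Sox17 immunostaining can confirm the protein pattern when the deletion is validated.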